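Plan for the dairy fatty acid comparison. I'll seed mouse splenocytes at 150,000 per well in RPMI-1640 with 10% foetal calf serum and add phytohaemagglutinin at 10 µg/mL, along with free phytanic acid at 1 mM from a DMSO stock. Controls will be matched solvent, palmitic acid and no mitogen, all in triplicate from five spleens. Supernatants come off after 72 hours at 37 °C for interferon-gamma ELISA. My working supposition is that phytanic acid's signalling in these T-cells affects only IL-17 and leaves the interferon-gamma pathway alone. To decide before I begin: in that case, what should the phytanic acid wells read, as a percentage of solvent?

Your supposition would predict about 100% of solvent only if the cells stayed healthy, because the ELISA measures accumulated interferon-gamma, which depends on how many T-cells survive and respond as well as on their signalling.

The dose is what concerns me. Cells tolerate long-chain fatty acids largely because albumin binds them. Medium with 10% foetal calf serum contains roughly 30 to 40 µM albumin, with perhaps six or seven useful binding sites per molecule. That accommodates roughly 0.2 to 0.3 mM at most, and toxicity can begin before those sites fill. At 1 mM you have around 25 to 30 fatty acid molecules per albumin, leaving a large excess to enter membranes, form droplets and disrupt mitochondria. Primary splenocytes are fragile, and 72 hours of that exposure is likely to kill most of them, many before they have secreted much cytokine.

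Your controls would not resolve this. Matched solvent accounts only for DMSO, and the no-mitogen wells give only the baseline. Palmitic acid at 1 mM is itself likely to be toxic and to precipitate, so neither a similar fall nor a different one would establish specificity.

Expect the phytanic acid wells to read far below 100%, most likely near the no-mitogen floor, at a rough estimate of 0 to 10% of solvent, even if your supposition is entirely correct. That would reflect cell loss and would not show that phytanic acid signals to the interferon-gamma pathway. Before starting, titrate from about 3 to 100 µM, preferably complexed to fatty-acid-free BSA, with matched carrier and palmitate. Count live T-cells at 24 and 72 hours, and measure IL-17 alongside. At doses that preserve viability and proliferation, your supposition predicts interferon-gamma near 100% of solvent.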